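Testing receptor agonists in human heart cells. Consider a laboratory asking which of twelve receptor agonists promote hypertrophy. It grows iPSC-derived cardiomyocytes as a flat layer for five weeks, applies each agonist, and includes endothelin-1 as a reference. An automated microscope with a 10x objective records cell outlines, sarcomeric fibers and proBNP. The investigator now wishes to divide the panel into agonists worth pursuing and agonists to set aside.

No agonist should be discarded until its transcript response is known. Morphology and proBNP can both stay at baseline while NPPA or NPPB expression doubles or even quintuples. Endothelin-1 itself may intensify fiber staining by 30–40% yet reduce fiber area and produce no enlargement.

Quantify both mRNAs by qPCR at 24 hours for the entire panel, adding 10 nM bryostatin-1 as a moderate reference. Inactivity requires that both references respond and that each gene's upper confidence limit stay below a vehicle-derived threshold. Evidence across cell lines is limited, so compare images with transcripts locally.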